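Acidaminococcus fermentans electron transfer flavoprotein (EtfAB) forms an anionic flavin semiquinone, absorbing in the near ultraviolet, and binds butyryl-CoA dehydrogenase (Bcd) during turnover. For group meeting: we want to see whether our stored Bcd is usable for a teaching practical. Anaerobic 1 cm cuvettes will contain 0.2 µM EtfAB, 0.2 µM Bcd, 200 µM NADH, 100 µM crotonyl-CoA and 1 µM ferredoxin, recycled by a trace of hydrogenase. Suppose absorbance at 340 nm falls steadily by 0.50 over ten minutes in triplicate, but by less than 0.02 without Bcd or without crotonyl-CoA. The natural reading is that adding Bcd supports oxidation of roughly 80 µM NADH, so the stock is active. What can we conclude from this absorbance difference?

Let's start with the arithmetic. NADH absorbs at about 6.22 per millimolar per centimetre at 340 nm, so a fall of 0.50 corresponds to 80 µM. You'd start near 1.24 and finish near 0.74, which an ordinary spectrophotometer should handle comfortably.

But is all of that NADH? The semiquinone absorbs nearby, and binding Bcd could change how much of it accumulates, so the control without Bcd wouldn't necessarily cancel it. How big could that be, though? With 0.2 µM of each protein, we have about a micromolar of flavin at most. Even a generous change of 15 per millimolar per centimetre gives only 0.015. Ferredoxin at 1 µM could add roughly another hundredth as its redox state shifts, and a trace of hydrogenase less still. Those changes should also level off once turnover settles, so they can't explain a steady fall of 0.50.

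What else differs in the complete cuvette? Crotonyl-CoA is being consumed, but its double bond absorbs around 260 nm and contributes essentially nothing at 340. Protein aggregation would tend to raise the reading, and any settling of material from the stock should also appear without crotonyl-CoA.

Then could the NADH be going somewhere else? Stray oxygen with EtfAB, or spontaneous NADH breakdown, would show up without Bcd. An NADH oxidase contaminating the stored stock would show up without crotonyl-CoA. Both controls stay below 0.02, or about 3 µM, so nearly all the signal needs both the stock and its substrate.

Do the amounts make sense? Bifurcation uses two NADH per crotonyl-CoA reduced, with the other electron pair going through ferredoxin to hydrogen. We'd therefore expect about 40 µM of the 100 µM crotonyl-CoA to be used, leaving enough of both substrates for a steady trace. And 80 µM NADH over 0.2 µM Bcd is about 400 NADH per enzyme, far beyond a one-off reduction of bound cofactors.

So the natural reading holds. That result would show that your Bcd supports crotonyl-CoA-dependent oxidation of roughly 80 µM NADH, at about 8 µM per minute. It wouldn't tell us what fraction of the original activity survived storage, but the practical doesn't need that. I'd call the stock active and use it under these conditions.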